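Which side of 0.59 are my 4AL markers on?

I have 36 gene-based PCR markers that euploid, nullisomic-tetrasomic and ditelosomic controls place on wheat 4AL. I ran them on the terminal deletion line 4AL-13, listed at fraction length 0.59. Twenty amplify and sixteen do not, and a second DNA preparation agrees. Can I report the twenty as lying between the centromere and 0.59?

Not yet. 4AL-13 retains a subtelomeric fragment invisible to banding, so some distal markers amplify in every preparation.

Run at least two independent lines with more distal breakpoints, including one just beyond 0.59. Call a marker proximal only if 4AL-13 and all those lines retain it. If it is present in 4AL-13 but missing from less deleted lines, suspect the fragment and place it using the others. Retest isolated exceptions, and give shared ones their own bin. Order the lines by how their marker sets nest, because published fraction lengths can mislead.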